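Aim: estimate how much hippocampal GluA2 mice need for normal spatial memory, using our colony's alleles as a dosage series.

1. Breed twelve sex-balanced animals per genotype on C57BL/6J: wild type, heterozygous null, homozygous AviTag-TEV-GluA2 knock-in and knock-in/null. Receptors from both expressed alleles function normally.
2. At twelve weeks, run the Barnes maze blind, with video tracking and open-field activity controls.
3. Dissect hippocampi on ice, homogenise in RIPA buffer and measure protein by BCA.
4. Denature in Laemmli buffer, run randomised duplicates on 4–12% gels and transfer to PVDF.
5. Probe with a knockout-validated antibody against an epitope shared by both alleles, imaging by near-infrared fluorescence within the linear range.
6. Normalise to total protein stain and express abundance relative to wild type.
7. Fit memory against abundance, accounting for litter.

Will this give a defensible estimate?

A dosage curve is only meaningful if the blot reports how much GluA2 each mouse had while it was learning. Several possible objections are already covered. Both expressed alleles yield functional receptors, the validated antibody recognises a shared epitope, and detection stays within the linear range. Total protein staining avoids dependence on a housekeeping protein. Any biotin on the AviTag is irrelevant without streptavidin detection, and compensation in heterozygotes is accommodated because abundance is measured directly.

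Extraction deserves closer attention. RIPA releases receptors, but it also ruptures lysosomes and other compartments, exposing them to proteases they would not normally meet. No inhibitors are listed, and the lysate waits through the BCA assay before full denaturation. The knock-in carries an exposed, flexible tag and a linker designed to be accessible to a protease. Mice lack TEV protease, but their own enzymes can attack such a stretch, so tagged GluA2 could be less stable in the tube despite working normally in the brain.

Clean removal of the tag might only shift the band slightly. Further degradation, or fragments falling outside the measured band, would instead make the knock-in appear underexpressed. Neither a shared epitope nor total protein normalisation would correct that selective loss. It would particularly affect the knock-in/null animals, which are expected to anchor the low end of the curve. Normal memory in those mice could then suggest that very little GluA2 is needed, when they actually had considerably more. If the knock-in is expressed normally, the four genotypes may provide only about two distinct doses.

The estimate is therefore at risk of being too low. Selective loss is plausible rather than certain, but it would undermine the central conclusion. Two precautions are justified. Homogenise directly in hot SDS buffer with protease inhibitors, and, before breeding the full cohort, check that the genotype ratios agree with shared-epitope immunostaining in perfusion-fixed hippocampus. If both methods show a real graded series, the estimate should be defensible.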